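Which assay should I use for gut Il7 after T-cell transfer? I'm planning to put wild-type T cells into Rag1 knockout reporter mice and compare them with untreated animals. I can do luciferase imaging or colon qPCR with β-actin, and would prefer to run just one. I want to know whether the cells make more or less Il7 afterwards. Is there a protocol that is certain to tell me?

No, but run both, because either alone could point you the wrong way. Transfer makes the colon wall thinner and the intestine dimmer, while Il7/β-actin increases slightly. Imaging adds up the whole tissue, and qPCR compares one transcript with another. Not every lab gets the same result, so test it in your colony.

Choose one day, eight to twelve weeks after transfer, and include untreated littermates. Image each excised colon and use matching segments for histology and qPCR. Add two validated references, dropping β-actin if the increase appears only with it. Score wall thickness in six to eight areas and Ki67 in five to six crypts.

This can reveal disagreement, but it won't separate stronger expression from a different mix of cells, even if the assays agree. For that, the first things to try are nascent Il7 RNA in matched, sorted producers, and light fold change divided by producer-number fold change. Neither is validated here, so success isn't guaranteed.

Publish light, relative mRNA and epithelial measurements individually, and sort producers before making any per-cell claim.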